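Someone closing gaps in a genome assembly would assume that the right fragment matches all the way to its tip. I've been reading why it needn't. A repeat fragment blends several locations, and its tip may belong to only one, so demanding a complete match rejects correct joins at the others.

My other reading was on sequencing RNA from single nuclei. Profiles heavy in mitochondrial RNA are discarded as damaged, but in tumours with dying regions they can include many real cancer cells. Both rules describe the ordinary good case, and so remove a whole class of unusual good ones.

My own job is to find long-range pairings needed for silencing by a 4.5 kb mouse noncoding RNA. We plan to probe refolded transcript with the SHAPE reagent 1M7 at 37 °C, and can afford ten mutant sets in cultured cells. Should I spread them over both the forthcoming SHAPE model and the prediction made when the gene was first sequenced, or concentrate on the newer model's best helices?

The second option lets one criterion veto candidates unseen, so its mistakes will fall on one kind. Quiet strands are my perfect overlap, and reactive pairings are my discarded nuclei. SHAPE describes the dominant refolded conformation and can hide functional pairings, probably those that are transient or depend on protein. I might end up believing that silencing needs no distant contact.

Those fields can loosen a threshold. Here, on the slender evidence available, nudging the SHAPE parameters or sampling suboptimal structures may recover nothing, so I need a separate source of candidates.

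I'll take the first option, rerunning the old prediction without SHAPE and allowing unlimited pairing distance in both folds. Four tests will go to shared helices and three to each fold's own, a sensible though untested split. I'll rank by pairing probability within classes, and won't demote a thermodynamics-only helix for reactivity or a local alternative. Each gets two disrupting mutants and their compensatory double.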